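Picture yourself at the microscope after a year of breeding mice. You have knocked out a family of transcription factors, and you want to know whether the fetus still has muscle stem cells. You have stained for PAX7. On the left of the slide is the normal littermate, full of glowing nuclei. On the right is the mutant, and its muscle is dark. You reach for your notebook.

Write "not detected." Those factors may drive PAX7 itself, leaving living cells too dim to see, and your littermate only proves you can see bright ones. So tune the stain on mutant muscle. Before blocking, give it ten minutes in acetone at minus twenty Celsius, then ten minutes drying in air. The evidence for this trick is slim, so try citrate retrieval, acetone and both, with no-primary controls. Use the mutant's best treatment on both genotypes. And believe a zero only after finding mutant cells at another age or site and checking an independent marker.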